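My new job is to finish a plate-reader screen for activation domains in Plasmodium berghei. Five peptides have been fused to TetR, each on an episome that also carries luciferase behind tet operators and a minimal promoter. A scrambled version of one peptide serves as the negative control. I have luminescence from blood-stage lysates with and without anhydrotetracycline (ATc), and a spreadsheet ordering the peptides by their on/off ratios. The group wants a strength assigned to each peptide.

Every construct, including the negative control, has something attached to TetR. That leaves me unable to tell how much light TetR would produce unaided. It can drive a tet-operator reporter in P. berghei, and since ATc pulls the entire fusion off the DNA, a large on/off ratio could owe nothing to the peptide. Reading light instead of fluorescence does not change this. The scramble only tests whether residue order matters, and it could be an activator itself.

The step that matters most is to build a TetR-only line with the same promoters and luciferase. I will integrate it and each candidate as single copies at one locus, because variable episome numbers would confound the comparison.

Next I will add wild-type parasites for background, a fusion line without operators to check operator dependence, and a constitutive luciferase line for scale. I will blot for TetR to confirm that the proteins are similarly abundant.

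Then I will harvest all lines at the same stage, with and without ATc, and read equal numbers of parasites. Using mean untreated luminescence, I will calculate:

Fold activation = (fusion − wild type) / (TetR-only − wild type).

Should TetR-only barely clear background, I will report fusion minus TetR-only instead. That could happen, since the baseline is known from just one reporter design and its mechanism is unexplained. My control will show how large it is with our cassette.

Finally, I will test each fusion against TetR-only across independent experiments, treating wells from one lysate as a single measurement. Peptides significantly above the control get a strength, and comparable ones get "no detectable contribution." The on/off ratios move to a separate column describing switch performance.

For now, I can tell the group which constructs respond to ATc, but what the peptides contribute is still unknown.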